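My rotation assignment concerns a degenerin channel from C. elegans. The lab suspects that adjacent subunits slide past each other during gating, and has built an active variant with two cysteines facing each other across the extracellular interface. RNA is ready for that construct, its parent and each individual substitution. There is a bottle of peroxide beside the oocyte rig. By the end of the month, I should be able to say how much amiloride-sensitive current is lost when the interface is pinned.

I should try pinning it with 1 µM copper sulfate for roughly 40 seconds, and prefer that measurement if the controls stay flatter than they do in peroxide. The trouble with the bottle by the rig is that peroxide can attack a cysteine that has no partner and depress current beyond DTT's ability to restore it. Dividing by the parent's response would make that look like successful pinning.

Nothing guarantees that a dose worked out for one mouse ENaC site suits a worm protein. I'll expose the parent first, followed by the individual substitutions and the pair. Each gets a washout and then 10 mM DTT for one minute. Only the pair should show lasting inhibition that DTT relieves.

For comparison, new oocytes of each type get three minutes in 0.045% peroxide, one in buffer and two in DTT. I'll watch especially for an individual substitution that drops further than the parent and never rebounds.

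From the after/before current ratios, the approximate loss due to pinning is 1 − (R_pair × R_parent) / (R_single1 × R_single2). I'll present it as a whole-cell effect and leave the chemistry open, because DTT would both reduce a disulfide and remove bridging copper.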